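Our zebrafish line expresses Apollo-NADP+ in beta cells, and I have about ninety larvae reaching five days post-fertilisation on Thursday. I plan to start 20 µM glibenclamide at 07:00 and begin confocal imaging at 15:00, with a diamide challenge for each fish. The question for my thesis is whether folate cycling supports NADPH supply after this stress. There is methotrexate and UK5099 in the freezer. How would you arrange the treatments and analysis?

For your first fish, add 50 µM methotrexate at 14:00, keeping glibenclamide present. Offset later fish so each receives eight hours of stress and one of inhibitor. Methotrexate from 07:00 can erase the folate signal, possibly by blocking NAD kinase before stress has enlarged the NADP+ pool.

Use six groups of 10 to 15, over several days if necessary. Four are stressed and receive vehicle, final-hour methotrexate, eight-hour methotrexate or final-hour 200 µM UK5099. Two are unstressed and receive vehicle or methotrexate.

Record baseline for five minutes, 10 mM diamide for five and washout for ten. Confirm that drops level off and match across groups, and that unstressed fish recover in about five minutes. Check absolute baselines and an unresponsive sensor control.

Fit phases separately without forcing a return to baseline. Your key number is r(20 min) − r(5 min), where r is anisotropy. Late methotrexate should make it negative in stressed fish while leaving the time to half of their own recovery similar to vehicle. UK5099 should lengthen that time. Measure NADP pools before claiming the kinase mechanism.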